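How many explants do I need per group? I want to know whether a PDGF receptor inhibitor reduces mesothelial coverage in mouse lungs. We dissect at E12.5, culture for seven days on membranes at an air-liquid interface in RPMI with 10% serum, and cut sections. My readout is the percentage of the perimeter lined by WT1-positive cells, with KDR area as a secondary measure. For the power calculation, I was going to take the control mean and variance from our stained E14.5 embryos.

Best answer: That calculation would give you a sample size for detecting the loss of an outline your controls probably won't have. After a week in this culture, WT1 can depart from its embryonic pattern without any drug, even on the side facing the air. ALDH1A2 does too, so adding it won't rescue the readout. Neither will more replicates.

Settle the endpoint first:

1. Stain several independent day-seven controls alongside your E14.5 tissue, processed identically. Correct staining in the embryo alone points to a culture effect.
2. Unless those controls show a reproducible outline, record mesothelium as not assessable and drop percentage coverage.
3. Try EMCN for vessels, since KDR is also unreliable in these explants. ACTA2, TAGLN and POSTN generally keep their patterns.
4. Estimate the mean and variance from cultured controls, using only markers that passed.

If mesothelium is the whole question, use uncultured lungs, test shorter cultures, or validate a lineage label. The evidence for these failures is limited and qualitative, and it doesn't establish that the cells are gone.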